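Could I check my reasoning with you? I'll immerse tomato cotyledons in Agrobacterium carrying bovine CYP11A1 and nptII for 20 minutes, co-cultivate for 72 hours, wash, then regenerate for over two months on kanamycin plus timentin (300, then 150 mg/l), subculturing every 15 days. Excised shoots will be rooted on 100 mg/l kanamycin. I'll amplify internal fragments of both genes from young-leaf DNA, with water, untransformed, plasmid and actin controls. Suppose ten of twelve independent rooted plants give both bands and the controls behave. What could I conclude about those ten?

The amplified sequences begin on a plasmid in Agrobacterium and could reach the leaf extract as unintegrated T-DNA, inside surviving bacteria, or in plant chromosomes. Unintegrated copies are degraded and diluted during two months of cell division, so they are a negligible source.

Surviving bacteria deserve more thought. Washing leaves some behind, timentin can suppress them without eliminating them, and their plasmid would give both internal bands with every control behaving normally. However, a false identification requires an untransformed shoot both to carry detectable bacteria into its young leaves and to root on 100 mg/l kanamycin. Repeated subculture and excision leave most bacteria behind with the original explant, along with any transformed callus that sheltered the shoot. Tomato rooting is very sensitive to kanamycin, and sparse bacteria are unlikely to protect it. This route might explain an occasional plant, but hardly most of ten.

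Integrated DNA could also occupy only part of a shoot and miss the cells that make seed. Resistant roots together with a positive young leaf argue against a small transformed sector, although some chimerism remains possible.

The reasonable conclusion is that the ten are very probably primary transformants carrying both nptII and CYP11A1 sequences, with rooting and PCR supporting each other. The result does not establish an intact cassette, copy number, expression or inheritance. A vir-gene PCR would check individual plants for bacterial carryover, while a junction sequence or transmission to progeny would confirm integration in the lines taken forward.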